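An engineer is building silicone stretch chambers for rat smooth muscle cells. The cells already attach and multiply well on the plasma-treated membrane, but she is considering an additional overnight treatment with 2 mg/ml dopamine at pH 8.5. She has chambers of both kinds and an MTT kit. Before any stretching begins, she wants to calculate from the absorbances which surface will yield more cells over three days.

The usual approach takes one MTT endpoint and expects the more adhesive surface to win. This treats attachment as growth, although polydopamine can improve the first while slowing the second.

Start from signal = activity per cell × cell number. In exponential growth, cell number = attached cells × e^(kt), where k is the growth rate. If activity per cell is equal on both surfaces, then

ln(coated signal / control signal) = ln A − (k_control − k_coated) × t,

where A is the coated-to-control ratio of attached cells. The attachment gain is fixed, but the loss from contact-dependent slowing grows with time. On this already supportive membrane, expect a lead for roughly 12 hours, followed by a deficit over 24–72 hours. Only where cells barely attach is A likely to be large enough to keep the lead.

Each term suggests a measurement.

1. Compare control and polydopamine-only chambers, varying concentration and duration because slight coatings may show nothing. Treat grafted collagen, which can raise the signal, as another group. Serum does not replace it.
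2. Keep growth exponential by seeding at most about 12,000 cells per square centimeter, and fewer for longer runs.
3. Read at 6, 24, 48 and 72 hours, and divide by the simultaneous control to locate the crossing.
4. Divide blank-corrected signal by cell number from DNA. Matching values mean that a lower total reflects fewer cells, and that total alone cannot establish toxicity.
5. Calculate doubling time as elapsed time × ln 2 / ln(final count / initial count), and confirm with EdU.
6. Assess adhesion independently by retention after inverted centrifugation at 900 g for 10–15 minutes.
7. Expose MTT and its formazan to cell-free coatings, cross-check with an ATP assay, and test free particles, which should have no effect.

Support comes mainly from one laboratory and results elsewhere differ, so she should confirm the sign and size of the gap in a small trial run.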